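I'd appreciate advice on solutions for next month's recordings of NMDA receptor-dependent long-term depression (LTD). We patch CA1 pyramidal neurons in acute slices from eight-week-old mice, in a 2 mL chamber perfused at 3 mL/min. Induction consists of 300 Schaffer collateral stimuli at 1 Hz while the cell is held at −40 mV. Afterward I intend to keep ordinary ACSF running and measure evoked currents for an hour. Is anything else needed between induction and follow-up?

Depression in these recordings arises when calcium entering through NMDA receptors triggers a lasting reduction in synaptic strength. Whether you need an extra step depends on how those receptors are activated.

When NMDA is added to the bath, it clears slowly and can leave some neurons irreversibly depolarized. That is the reason for following a bath application immediately with 100 µM APV for 5 minutes. Your agonist, however, is glutamate released by electrical stimulation. Diffusion and uptake remove it rapidly after each pulse, so induction ends when the train does. Your chamber's exchange time has no bearing on that, and an antagonist would have no leftover drug to counteract.

Go ahead in ordinary ACSF as planned. Obtain a stable baseline, deliver the train, return to your baseline holding potential, and resume test pulses at the original rate and intensity. Monitor series resistance and holding current throughout, using exclusion criteria chosen beforehand. Compare the final responses with baseline and with time-matched recordings that received no train, so that drift is not mistaken for LTD.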